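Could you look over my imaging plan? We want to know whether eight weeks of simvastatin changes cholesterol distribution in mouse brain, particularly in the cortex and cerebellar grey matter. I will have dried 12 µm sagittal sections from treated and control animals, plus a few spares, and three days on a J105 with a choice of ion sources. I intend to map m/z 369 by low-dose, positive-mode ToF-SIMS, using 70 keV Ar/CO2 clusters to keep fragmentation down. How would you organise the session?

The change that matters most is the beam: book water clusters. Under your planned conditions, Ar/CO2 shows very little cholesterol in cerebellar grey matter. It gives less m/z 369 signal in both grey and white matter than 40 keV C60 at the same dose, although C60 fragments the molecule more. Your controls could look almost empty, leaving you little chance of seeing a decrease with the statin.

Moving to C60 would not secure the measurement. Results differ between laboratories: it can show grey matter at 40 keV yet nearly miss it at 20 keV, and it isn't established that energy is the reason. Water clusters show cholesterol clearly in both kinds of tissue.

I would run the session in this order.

1. Set up CO2-doped water clusters at 70 keV, with about 20,000 molecules per cluster and a dose of about 1e12 ions/cm². Keep positive mode and m/z 369.
2. On a spare section, image adjacent fresh areas of cortex with water and with Ar/CO2, both in positive mode and at the same dose. Take several areas per beam so that you can see the scatter.
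3. Compare the cholesterol yields. If water is higher by well beyond the area-to-area scatter, you have confirmed that Ar/CO2 under-detects grey-matter cholesterol on your instrument.
4. Image the treated and control sections with identical water settings.
5. Compare matching regions between groups, and report relative signals. Water reflects the white-to-grey concentration ratio more closely than either alternative, which suits a question about distribution.

If the facility can offer only C60 and Ar/CO2, take 40 keV C60, and do not interpret dark grey matter as cholesterol removed by the drug. Otherwise, spend the first morning on the spare section and run the whole cohort with water.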